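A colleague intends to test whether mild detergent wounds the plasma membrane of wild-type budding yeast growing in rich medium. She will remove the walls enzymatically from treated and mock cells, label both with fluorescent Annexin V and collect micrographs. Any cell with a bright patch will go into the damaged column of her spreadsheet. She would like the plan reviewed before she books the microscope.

The scoring rule needs changing. After wall digestion, former division sites, called bud scars, take up Annexin V in unstressed cells too, so her damaged column would include background.

She should add Calcofluor white and judge each patch by the shape of the chitin beneath it. A ring marks a scar, and that patch is dropped. Every other patch stays, particularly those over chitin spots, which is where mild SDS produces signal. Her result is the percentage of cells with a retained patch in treated versus mock samples.

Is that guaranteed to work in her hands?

No. The pattern is established for wild-type Saccharomyces cerevisiae in rich medium with mild SDS, and another detergent may behave differently. The scar background is also known only from images, so she needs to measure how common it is in her strain. Her mock patches should sit mainly on rings. If the mock is blank, she should verify the stain on SDS-treated cells.

With those checks included, she should book the microscope for both channels.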